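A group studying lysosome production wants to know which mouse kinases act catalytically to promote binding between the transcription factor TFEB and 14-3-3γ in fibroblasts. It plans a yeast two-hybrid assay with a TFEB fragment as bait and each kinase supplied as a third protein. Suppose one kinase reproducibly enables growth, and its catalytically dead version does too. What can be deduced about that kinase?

Start from what makes a colony. Growth requires bait and prey to come together, and the reporter does not record how they do so. Growth with dead kinase therefore means that normal activity is unnecessary for this reporter. Nothing in that chain measures phosphorylation in a fibroblast, so rejection does not follow.

The two readouts really can diverge. Human PAK5 supports the estrogen receptor α and 14-3-3β interaction in yeast even when dead, but needs activity to boost receptor phosphorylation and pull-down when overexpressed in HEK293 cells. That may or may not carry over to mouse TFEB.

A usable test follows from what is missing. To supply the right setting, express TFEB in fibroblasts. To isolate activity, add active or dead kinase at equal expression, with a baseline lacking added kinase. To correct for TFEB recovery, immunoprecipitate it and calculate:

Relative phosphorylation = phosphoprotein stain signal / total protein stain signal.

To assess binding, separately compare TFEB captured from each lysate by immobilized recombinant 14-3-3γ.

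Hold the kinase as undetermined meanwhile, and advance it if only the active form raises these measures.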